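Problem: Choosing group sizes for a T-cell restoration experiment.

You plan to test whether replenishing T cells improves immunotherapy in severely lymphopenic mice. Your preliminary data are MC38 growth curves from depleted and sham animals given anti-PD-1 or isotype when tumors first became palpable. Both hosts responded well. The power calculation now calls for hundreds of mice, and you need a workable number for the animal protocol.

Tiny MC38 tumors can respond with very few T cells, leaving restoration little to improve. Find a setting that separates the hosts before calculating power. Pilot anti-PD-1 against isotype in both at several sizes, including 100–200 mm³, since laboratories report mixed responses there. If large tumors resist even in shams, try chemoradiotherapy first in every arm. Shams may then benefit from the antibody while severely depleted mice do not. Evidence is limited, so confirm that gap locally, then size the restoration experiment to detect its partial closure.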